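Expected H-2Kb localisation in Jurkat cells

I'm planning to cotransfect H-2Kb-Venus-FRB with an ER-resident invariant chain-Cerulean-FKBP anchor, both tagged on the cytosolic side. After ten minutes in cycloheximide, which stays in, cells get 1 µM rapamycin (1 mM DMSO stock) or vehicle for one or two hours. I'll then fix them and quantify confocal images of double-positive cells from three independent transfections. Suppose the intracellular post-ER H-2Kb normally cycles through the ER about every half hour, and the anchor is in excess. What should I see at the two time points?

Your tags face the same compartment, so returning H-2Kb can meet the anchor. The main question is whether it is captured on each visit. Jurkat cells contain abundant FKBP12, which can occupy FRB once rapamycin is present. That binding is reversible, however, and an excess anchor confined to the same membrane has a large local concentration advantage. Competition could slow trapping in cells with little anchor, but is unlikely to prevent it in those with plenty.

Cycloheximide also binds FKBP12 weakly, with micromolar affinity. Rapamycin binds roughly ten thousand times more tightly, so at 1 µM it should still occupy most of the anchor at usual cycloheximide doses.

Rapamycin could conceivably redistribute H-2Kb through mTOR inhibition, but it would have to empty most of the post-ER pool to imitate trapping. Its effects on translation and autophagy are unlikely to do that within two hours, particularly with translation already blocked in both arms. The 0.1% DMSO is also unlikely to matter.

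You should therefore see the juxtanuclear and punctate Venus signal shift into the nuclear envelope and reticular ER, overlapping Cerulean. Treating half an hour as the mean return time or half-time, roughly 75–85% of the cycling pool should be trapped at one hour and about 95% or more at two, with imperfect capture lowering these figures somewhat. Vehicle cells should retain a post-ER pool, although it may fade as some H-2Kb leaves for the surface. Molecules already at the plasma membrane will largely remain outside the trap.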